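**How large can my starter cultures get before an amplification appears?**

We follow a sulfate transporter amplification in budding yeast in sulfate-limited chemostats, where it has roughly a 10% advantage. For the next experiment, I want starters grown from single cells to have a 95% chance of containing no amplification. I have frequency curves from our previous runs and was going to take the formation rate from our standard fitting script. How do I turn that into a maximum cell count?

Growing to N cells takes about N divisions. With formation probability μ per division, the chance of no event is exp(−μN), so your ceiling is N = 0.051/μ.

Everything therefore depends on μ. If your script uses Wright–Fisher, expect it to overestimate μ about three- to fivefold at your selection strength, making the ceiling that many times too small. Matching effective population size does not prevent this. The rate absorbs errors in sweep timing, leaving a convincing curve and the right fitness.

1. Simulate ancestor, amplification and other beneficial mutants with gᵢ = rᵢS/(S + k), dxᵢ/dt = xᵢ(gᵢ − D) and dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Here x is density, r maximum growth rate, k the half-saturation constant, D dilution rate, Y yield, and S and S₀ vessel and feed sulfate.
2. Draw Poisson divisions, washouts and mutations in short steps from inoculation. Count generations of length ln(2)/D from your experimental zero, and use s = ln(2) × (r_variant/r_ancestor − 1).
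3. Train a spline-flow posterior estimator on 10,000–100,000 simulations from broad log-uniform priors. Retrain on independent sets to check stability.
4. Fit vessels separately, keeping only the initial sweep if later reversals spoil the early fit. Vary the assumed rate and benefit of competing mutations.
5. Fit simulated chemostat curves with known parameters using both this model and your script. Record the estimated-to-true rate ratio and interval coverage.
6. Put the chemostat rate, or the script's rate divided by that ratio, into the ceiling formula. Use the upper credible limit for a cautious plan.

The quoted bias has been examined under few conditions, which is why step 5 matters. The chemostat estimate also lacks direct experimental confirmation, and applying it to starters assumes the same formation rate in their medium.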